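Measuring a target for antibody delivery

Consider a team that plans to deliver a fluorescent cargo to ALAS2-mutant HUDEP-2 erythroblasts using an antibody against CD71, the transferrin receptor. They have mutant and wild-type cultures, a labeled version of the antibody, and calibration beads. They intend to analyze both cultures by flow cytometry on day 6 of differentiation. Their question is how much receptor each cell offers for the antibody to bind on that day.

Stain intact cells with a saturating concentration of the antibody, found by titration, so that fluorescence reflects accessible surface receptor. Keep the cells cold to limit internalization, gate on live single cells, and acquire both cultures and the beads with the same settings. Convert median fluorescence to antibody binding capacity using the bead curve, then subtract the value for a negative control.

A different use of this signal would require more care. Heme-deficient ALAS2 R170 mutant HUDEP-2 cells show reduced CD71 and CD49d relative to wild type, suggesting greater maturity, although mature forms make up less of the population on stained slides. A claim about their stage therefore calls for morphological counts reported alongside the markers.

Here, surface abundance is itself the quantity sought. A cell with less CD71 offers fewer binding sites whatever its stage, so no inference about maturation enters the answer and slide counts are unnecessary. The team should run the cytometry as planned and use the measured binding capacity to design the delivery experiment.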